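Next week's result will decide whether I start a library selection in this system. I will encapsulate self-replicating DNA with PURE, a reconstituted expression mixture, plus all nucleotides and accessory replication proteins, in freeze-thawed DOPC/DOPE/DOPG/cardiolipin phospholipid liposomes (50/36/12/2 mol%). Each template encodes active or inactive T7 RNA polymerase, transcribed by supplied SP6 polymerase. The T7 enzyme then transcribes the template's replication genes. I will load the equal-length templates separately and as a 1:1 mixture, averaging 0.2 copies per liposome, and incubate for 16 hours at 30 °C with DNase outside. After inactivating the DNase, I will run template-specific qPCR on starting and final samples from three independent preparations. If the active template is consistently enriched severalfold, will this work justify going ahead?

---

Enrichment depends on each polymerase benefiting its own template, so shared liposomes come first. With Poisson loading at 0.2 copies, about 18% of templates have a companion, and about 10% of inactive templates in the mixture share with an active one. If those passengers replicate equally well, enrichment is limited to roughly tenfold. Any further mixing during freeze-thawing lowers that ceiling. Sharing therefore makes a severalfold result reasonable and cannot create a false advantage.

The inactive template may also replicate on its own. SP6 polymerase could read through into the replication genes or initiate weakly at a T7 promoter, and the mutant enzyme could retain slight activity. Because replication creates more template, a little expression could grow into considerable background over 16 hours while the active template levels off. That could make the experiment fail, but it again narrows the difference. Any observed enrichment has already survived this background, and the inactive-only sample will show its size.

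A false positive would need something that favors the active sequence regardless of function. Equal lengths remove the obvious replication advantage. A constant difference in qPCR detection cancels when final ratios are divided by starting ratios, and the separately loaded templates reveal primer cross-reaction. They also show whether the active template really increases, as opposed to merely decaying less. Three independent preparations guard against a fortunate batch.

Finally, some external DNA might escape the DNase. Outside the liposomes, both templates would share the same proteins, so survivors would pull the ratio toward one. Nuclease remaining after inactivation would likewise attack both templates without meaningful preference.

Yes, consistent severalfold enrichment would justify starting the library selection, and that judgment can be made with good confidence. It would show that polymerase activity is linked to recovery of the encoding DNA under competition. At fivefold per round, for example, an active variant starting at 1% would exceed half the pool after three rounds. Go ahead as planned.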